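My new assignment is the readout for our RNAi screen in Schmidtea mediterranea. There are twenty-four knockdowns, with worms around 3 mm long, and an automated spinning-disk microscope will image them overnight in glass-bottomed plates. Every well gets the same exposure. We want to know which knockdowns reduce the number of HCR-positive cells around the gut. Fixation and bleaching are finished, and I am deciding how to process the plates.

Most people would reach for proteinase K, as in conventional in situs. That would carry label inward but leave each cell hardly brighter, and my fixed exposure could miss faint ones. An SDS soak would help with neither problem.

So every well gets DEEP-Clear S1, for 30 minutes at 37°C, even though no pigment remains. It lifts brightness and evens out deep staining considerably, and a digest on top would be wasted effort. I will rinse in 5× SSC with 0.1% Triton X-100, prehybridize, and apply 10 nM probes for two hours at 37°C.

The plates then leave the incubator for four half-hour changes of HCR wash buffer. Doing these at room temperature should give me about three times as much signal. After overnight amplification, washing and post-fixing, I will use ProLong Glass to stop drift. Scale S4 is out because it destroys the readout.

These recommendations come from few transcripts, so I will pilot mine with no-probe and target-knockdown wells. I will check automated counts by eye in single deep slices, since projections conceal dim interiors.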